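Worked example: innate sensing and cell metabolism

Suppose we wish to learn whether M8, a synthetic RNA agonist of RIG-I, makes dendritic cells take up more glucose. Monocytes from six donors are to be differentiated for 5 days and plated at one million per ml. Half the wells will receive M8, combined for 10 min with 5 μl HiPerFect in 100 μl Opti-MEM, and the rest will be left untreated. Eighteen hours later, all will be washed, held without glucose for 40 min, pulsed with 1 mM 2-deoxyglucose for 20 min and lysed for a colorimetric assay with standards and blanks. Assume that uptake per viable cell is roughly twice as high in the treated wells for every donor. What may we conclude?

The deoxyglucose assay grew up on adherent fat and muscle cells, so I should ask whether dendritic cells meet its assumptions. It needs cells that survive the washes in known numbers, trap the sugar as its phosphate, and contain little else that the detection chemistry reads.

Monocyte-derived dendritic cells adhere loosely, and activation can change both their adhesion and their survival. Unequal losses could distort a result per well, but this one is expressed per viable cell. Provided that the count reflects the washed cells, I see little room for a twofold error.

These cells have ample hexokinase, but they also store glycogen, which could sustain some endogenous glucose-6-phosphate through starvation and add to the colour. At roughly 0.1 mM in a couple of microlitres of cell volume per million cells, that would be about 0.2 nmol, whereas I would roughly expect nanomoles of trapped product after 20 minutes at 1 mM. Background is unlikely to create the doubling, and a lysate without deoxyglucose would confirm that.

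The untreated wells also lack HiPerFect and Opti-MEM. Cationic lipid can stress cells, and Opti-MEM contains insulin, but the medium is diluted and then washed away, and these cells are not strongly insulin-responsive for glucose transport. The carrier might contribute a little, but a consistent doubling from it alone seems much less likely than a response to a potent RIG-I agonist, since innate activation characteristically raises dendritic cell glycolysis.

I would conclude that transfected M8 roughly doubles glucose uptake capacity per viable cell at 18 hours, measured as deoxyglucose transport and phosphorylation. The assay doesn't tell me where the glucose goes afterwards. To go further and assign the effect specifically to RIG-I signalling, I would add an inactive RNA in the same transfection mixture and a RIG-I knockdown.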